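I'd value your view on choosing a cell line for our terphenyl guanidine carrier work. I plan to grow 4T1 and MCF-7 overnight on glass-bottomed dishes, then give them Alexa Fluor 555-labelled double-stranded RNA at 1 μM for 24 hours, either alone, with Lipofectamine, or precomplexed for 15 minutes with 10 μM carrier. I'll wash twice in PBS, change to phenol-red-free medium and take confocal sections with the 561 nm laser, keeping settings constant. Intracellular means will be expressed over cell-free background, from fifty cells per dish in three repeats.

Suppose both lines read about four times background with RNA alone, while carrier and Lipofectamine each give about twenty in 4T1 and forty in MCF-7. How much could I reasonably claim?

My first thought is whether cationic complexes stuck to the membrane could inflate the signal, since PBS won't remove them all. But you're measuring cell interiors in confocal sections after 24 hours, ample time for uptake, so a surface rim is unlikely to explain increases this large. Autofluorescence and uptake of unassisted RNA are already included in the RNA-alone readings, which match between lines.

That leaves roughly fivefold more signal than RNA alone in 4T1 and tenfold more in MCF-7. Lipofectamine shows the same pattern, so the difference suggests that MCF-7 generally accumulates more complexed RNA, with no sign of selectivity peculiar to your carrier. The readout includes endosomal label, so it measures uptake, while functional delivery would be a separate experiment.

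Provided the three repeats agree, treating each as one replicate, you can claim that the carrier increases labelled RNA uptake in both lines about as well as Lipofectamine under these conditions. I'd choose MCF-7 for its roughly twofold stronger signal and keep 4T1 for confirmation.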